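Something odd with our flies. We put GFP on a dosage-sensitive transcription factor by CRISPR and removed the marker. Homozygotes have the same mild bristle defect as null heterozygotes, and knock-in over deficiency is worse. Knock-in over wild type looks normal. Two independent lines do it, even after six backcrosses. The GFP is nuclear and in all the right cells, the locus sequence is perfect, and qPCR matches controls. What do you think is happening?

Your knock-in is most likely a mild hypomorph. If each tagged copy supplies about half the normal activity, homozygotes resemble null heterozygotes, knock-in over deficiency is worse, and knock-in over wild type gets by. Two backcrossed lines with normal mRNA point to the fusion protein itself.

There are three causes worth considering, and your genetics fit the first two equally well:

- There is less protein. Even with a perfect, marker-free locus, the fusion can be less stable or poorly translated, which qPCR and a correct expression pattern would miss. Try the other terminus or a small tag such as ALFA, V5 or HA.
- GFP obstructs a DNA-binding, activation or partner-binding region, which nuclear localisation would not reveal. Move it to the other terminus or a poorly conserved internal loop, with a flexible linker of 10 to 20 residues.
- GFP's weak dimerisation disturbs the factor's complexes. If you used ordinary EGFP, switch to a monomeric version in any rebuild.

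The quickest test is a western on knock-in over wild type, using an antibody against the factor with an epitope away from the tag. Use wing discs or pupal nota from when the affected bristles are specified, and load a twofold dilution series. The fusion runs about 27 kDa higher, so the untagged band is your internal control. Similar bands suggest reduced activity, while a weaker fusion band suggests reduced abundance. If the factor dimerises, the fusion might lower the untagged protein too, so also compare homozygotes with wild type, normalised to total protein. Without an antibody, I'd go straight to rebuilding.

I'd inject two constructs in parallel, one with monomeric GFP at the opposite end and one with a small tag at the current site, checking that the new position covers the isoforms you need. Screen both over the deficiency, your most sensitive assay, and count bristles blind against wild type over deficiency at the same temperature.

If neither works, stain the untagged protein or use a separate transcriptional reporter. Your present lines remain useful as heterozygotes for mapping expression, though I wouldn't trust them for concentrations or binding kinetics.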